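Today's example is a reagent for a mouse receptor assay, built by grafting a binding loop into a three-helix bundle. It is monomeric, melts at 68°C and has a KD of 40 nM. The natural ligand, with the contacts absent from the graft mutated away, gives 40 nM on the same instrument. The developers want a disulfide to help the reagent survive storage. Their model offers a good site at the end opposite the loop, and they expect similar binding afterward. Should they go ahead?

First compare the parent's affinity with what its grafted contacts can reasonably deliver. That benchmark is the natural ligand stripped of the contacts the graft leaves out. Here both values are 40 nM, so their plan is sensible.

Why do we make that comparison? In a simple model, apparent KD equals intrinsic KD divided by the fraction of molecules in the binding-competent shape. When a graft falls far short of its benchmark, that fraction may be small, because even a heat-resistant bundle can have misaligned helices. Joining the far ends of those helices can then improve binding more than tenfold. The evidence for that is limited, but in such a case you would test distant, junction and motif crosslinks side by side.

Our reagent has no such shortfall. It already binds as well as the natural framework does with the same contacts, so nothing suggests a large gain waiting to be recovered. We can treat this as ordinary stabilization and skip the search for affinity across several locations.

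Begin by checking the proposed pair in the model. You want the beta carbons about 3.5 to 4.5 angstroms apart and a disulfide torsion, chi three, near plus or minus ninety degrees. Make sure neither substitution removes a receptor contact or a residue that shapes the loop. Then make the protein, confirm that the bond has formed, and exclude linked dimers with a nonreducing gel and size exclusion.

Next, run the usual binding check beside the parent, using a twofold series centered on 40 nM and widening it if the response has shifted. Any new crosslink could introduce strain, so this check stays in the plan. Finally, store both proteins under the intended conditions and compare the activity remaining. If the variant keeps its affinity and off-rate and stores better, they should use it.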